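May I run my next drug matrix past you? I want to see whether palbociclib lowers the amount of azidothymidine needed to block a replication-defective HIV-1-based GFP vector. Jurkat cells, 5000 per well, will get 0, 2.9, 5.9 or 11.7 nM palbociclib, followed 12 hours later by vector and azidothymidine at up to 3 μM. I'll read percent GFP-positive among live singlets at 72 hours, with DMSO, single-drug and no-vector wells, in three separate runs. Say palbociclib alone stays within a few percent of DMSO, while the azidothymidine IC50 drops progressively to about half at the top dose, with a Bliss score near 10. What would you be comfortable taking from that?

The first consideration is whether palbociclib could reduce transduction simply by holding cells in G1. Substantial arrest generally takes roughly 100 nM or more even in sensitive lines, well above the top dose of 11.7 nM. More directly, an arrest that impeded transduction would lower the GFP-positive fraction with palbociclib alone, and that stays within a few percent of DMSO. Bliss scoring already accounts for such single-drug effects. Arrest would also tend to lower thymidine kinase 1 and weaken azidothymidine activation, which runs against the proposed shift.

Toxicity peculiar to the combination is another possibility, but it would have to suppress GFP or selectively remove transduced cells near the azidothymidine IC50. That concentration is normally far below the toxic range in Jurkat cells, the palbociclib doses are low, and the readout is a fraction of live singlets. A modest change in cell number would not halve the IC50.

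The remaining question is size. A twofold difference between two isolated curve fits can be noise, but a progressive shift across palbociclib doses, reproduced in three runs, is much more persuasive. For a curve with a slope near one, halving the IC50 raises inhibition at the original IC50 from 50% to about 67%, with smaller gains toward either end. An average Bliss excess near 10 points fits that well, although it summarizes the same data and sits near the conventional boundary for synergy.

It would be reasonable to conclude that palbociclib, at concentrations with essentially no activity alone, modestly potentiates azidothymidine, roughly halving the amount needed for 50% inhibition of this vector in Jurkat cells. The matrix supports that reading as designed. The IC50 shift is the clearest result to lead with, accompanied by the Bliss score as an indication of mild synergy. The conclusion applies to single-round transduction in this line and leaves the mechanism open.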